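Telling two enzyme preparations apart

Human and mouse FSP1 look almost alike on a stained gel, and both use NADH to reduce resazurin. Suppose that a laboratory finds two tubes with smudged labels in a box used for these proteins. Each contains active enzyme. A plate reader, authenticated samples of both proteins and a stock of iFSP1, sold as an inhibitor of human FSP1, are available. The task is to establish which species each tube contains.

Most people would add plenty of inhibitor, perhaps 50 μM, and call the unaffected sample mouse. Both tubes would then look human. The supplier's description reflects behavior in cells, whereas the purified proteins differ only about fortyfold in sensitivity. With IC50 values of roughly 0.33 μM for human and 13 μM for mouse, this dose removes about four-fifths of even the mouse activity.

The informative dose lies midway between the IC50 values on a logarithmic scale. To find it, titrate the authenticated samples from 0.01 to 100 μM, within solubility, holding the substrates at the concentrations intended for the unknowns. Express blank-corrected rates as fractions of the solvent control, and fit f = 1/[1 + ([I]/IC50)^h], with h as the slope. Then calculate √(IC50 human × IC50 mouse).

At the resulting dose, typically about 2 μM, human enzyme loses most of its activity and mouse enzyme keeps most. Because the quoted potencies have limited replication, assign the tubes against nonoverlapping ranges from repeated runs of the authenticated samples. An intermediate result calls for a full titration.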